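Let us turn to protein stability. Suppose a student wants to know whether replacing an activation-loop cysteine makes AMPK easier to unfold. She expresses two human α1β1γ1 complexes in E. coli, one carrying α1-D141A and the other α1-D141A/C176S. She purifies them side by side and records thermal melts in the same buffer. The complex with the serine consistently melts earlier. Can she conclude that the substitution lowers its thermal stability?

Yes, she can. It is worth asking whether two proteins prepared alike really differ only at the residue you changed, because with catalytically competent AMPK they may not. Wild-type phosphorylates its own β1-Ser108 inside the bacteria, and C176S appears not to. That phosphate steadies the drug pocket between the kinase domain and the β subunit, so you would have to match phosphorylation before comparing such a pair.

But look at her constructs. Both carry D141A, which makes the kinase dead. Neither can phosphorylate itself, and the bacteria supply no upstream AMPK kinase. The cysteine replacement has no autophosphorylation to take away, and a phosphatase step would gain her nothing.

So she analyses the melts in the usual way. She takes each melting temperature from the peak of the first derivative, averages the replicate wells for each preparation, and subtracts the parent's value from the double mutant's. She then reports the mean shift and its uncertainty across independent preparations. A reliably negative shift means that C176S lowers thermal stability in this background and buffer.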